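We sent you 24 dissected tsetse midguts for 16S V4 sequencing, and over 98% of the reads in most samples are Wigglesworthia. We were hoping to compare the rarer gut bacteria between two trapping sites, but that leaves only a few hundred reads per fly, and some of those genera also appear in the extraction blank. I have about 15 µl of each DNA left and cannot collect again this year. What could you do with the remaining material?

I'd first measure whether there is enough other bacterial DNA to recover, then remake libraries from the promising samples with Wigglesworthia suppressed. Its dominance is normal when the bacteriome is included, but suppressing it will boost contaminants along with real gut bacteria.

- I'd start with the existing reads, comparing exact sequence variants with the blank, since a shared genus need not mean a shared organism. One blank can flag suspects, but doesn't justify deleting everything in it.
- About 3 µl, diluted, would cover qPCR for total 16S and two or three leading candidates, including Sodalis. Candidates should sit roughly tenfold above the blank. Subtracting Wigglesworthia from the total would be too imprecise at 98%.
- Another 6 µl would go into duplicate V4 reactions with a PNA clamp against your Wigglesworthia variant. I'd titrate it at about 0.25 to 2 µM on spare tsetse DNA and a mock community, checking that it spares relatives such as Sodalis and Serratia.
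- The last 6 µl would stay frozen in low-binding tubes.

If a specific clamp proves difficult, Cas9 depletion of the existing libraries uses none of your DNA. Simply resequencing them ten times deeper also uses none and should give a few thousand other reads per fly. That is the better first move if your candidates are already clearly distinct from the blank, although neither approach recovers templates missed in the original PCR.

If little rises above background, I'd compare the few credible taxa by qPCR and stop there. Tsetse guts often have sparse communities, and 24 flies will only reveal large site differences.

Please send any remaining blank extract and dissection buffer, plus each fly's site, sex, feeding status and extraction batch. If the two sites were extracted separately, reagent contamination could look like a site effect.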